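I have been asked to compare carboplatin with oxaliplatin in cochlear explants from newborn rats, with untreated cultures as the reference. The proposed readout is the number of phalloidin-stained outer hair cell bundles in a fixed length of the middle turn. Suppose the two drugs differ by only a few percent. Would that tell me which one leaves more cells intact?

I need to know what lies under those bundles. Cisplatin leaves somewhat under a tenth of outer hair cells in newborn CD-1 mouse explants with a bundle but no detectable body. I can't assume that for rats or these drugs, but unequal numbers of such remnants could reverse my ranking. I'll stain a few explants from every group for bundles, myosin VIIa-positive bodies and nuclei, then focus through and score the bodiless fraction. Closely matching fractions will let me compare bundles. Otherwise, my first move will be to count only cells with both parts throughout.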